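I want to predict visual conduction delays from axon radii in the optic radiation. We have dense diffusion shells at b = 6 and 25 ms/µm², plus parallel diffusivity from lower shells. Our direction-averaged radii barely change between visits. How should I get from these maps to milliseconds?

Stable radii may still include glia, making predicted delays too short. First extract each shell's normalized order-zero (SM) and order-two (SV) harmonic norms, averaged within coherent segments.

Solve r⁴ = ln(y₁/y₂)/(κ₂ − κ₁) twice, using y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3). Here κ = 7γ²G²δ/(48D₀), for gradient amplitude G, duration δ and D₀ ≈ 2.5 µm²/ms.

A single axonal compartment requires matching answers. If they differ across plausible D∥, convert neither into delays. SV removes somas, but glial processes can inflate both radii, usually SM more. Even agreement leaves your predictions provisional.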